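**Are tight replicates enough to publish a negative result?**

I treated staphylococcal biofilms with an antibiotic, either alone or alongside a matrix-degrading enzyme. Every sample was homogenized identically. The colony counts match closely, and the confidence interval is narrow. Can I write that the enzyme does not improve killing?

**Best answer:** Not yet, because your interval bounds only the CFU difference. CFU equals living cells divided by living cells per particle. Staphylococcal clusters can survive homogenization, and an enzyme that makes them fivefold smaller would hide an extra 80% kill.

Compare enzyme alone with vehicle, including fluids and rinses. An increase points to dispersal, although no increase cannot exclude it. Also examine your homogenates under a microscope. If aggregation differs, remove the antibiotic, disperse every arm harmlessly to matching particle sizes, and replate. Otherwise, write that recoverable CFU did not differ and disaggregation could have masked killing.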